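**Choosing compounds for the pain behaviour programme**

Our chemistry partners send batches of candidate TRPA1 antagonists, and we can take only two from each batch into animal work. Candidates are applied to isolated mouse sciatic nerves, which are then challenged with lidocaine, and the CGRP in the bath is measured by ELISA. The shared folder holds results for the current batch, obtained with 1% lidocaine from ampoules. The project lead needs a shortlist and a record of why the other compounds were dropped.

Base the shortlist on release evoked by 10 mM lidocaine. The existing results cannot justify dropping a compound, because a 1% solution is about 37 mM. Already at 30 mM, normal nerves secrete less, and a mechanism that bypasses TRPA1 and TRPV1 emerges, drawing partly on intracellular calcium. An excellent antagonist could therefore look inactive.

1. Make synthetic interstitial fluid (SIF) with 1.5 mM calcium and gas it with carbogen. Channel-driven secretion needs external calcium.
2. Add lidocaine hydrochloride monohydrate at 2.89 mg/mL, or the anhydrous salt at 2.71 mg/mL, and check that the pH is 7.4. This gives 10 mM, where removing TRPA1 takes away over nine tenths of the response and leaves ample room to see inhibition.
3. Assign fresh nerves to each candidate and to vehicle, about eight per group. Use every nerve once, since desensitisation could pass for drug action.
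4. Wash for 30 minutes in SIF at 32°C so that release settles after dissection.
5. Collect four five-minute fractions at 32°C in SIF, SIF, lidocaine and SIF. Include the candidate or vehicle before and during stimulation, so that the block is already established.
6. Assay CGRP and subtract fraction two from fraction three to remove resting release. Compare each candidate with vehicle by a Mann–Whitney test, allowing for multiple comparisons.
7. Shortlist by the reduction in evoked release, then test selectivity separately. Blocking TRPV1 alone could produce the same near-total loss.
8. If tissue allows, check that the stimulus fails in double-knockout nerves or calcium-free SIF. Secretion that persists without calcium points to a route other than influx.

The evidence covers only two concentrations with five-minute exposures, so 10 mM is a working choice and may not be the optimum. Repeat step 8 before adopting any other concentration.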